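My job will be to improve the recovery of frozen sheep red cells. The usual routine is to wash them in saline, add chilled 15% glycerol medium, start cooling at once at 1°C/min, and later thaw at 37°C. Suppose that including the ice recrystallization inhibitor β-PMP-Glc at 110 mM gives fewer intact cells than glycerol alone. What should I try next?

This routine takes cells from first contact to freezing with no warm interval. Any additive that must interact with the cells could be caught unready, and its failure would then reflect the handling.

In red cell freezing, this glucoside can help after 5–10 minutes at room temperature, yet finish 10–20 percentage points under glycerol alone when incubation is cold or omitted. Nobody knows why. I can only suspect the same of sheep cells, but our chilled, immediate start could make me discard a useful compound.

My instinct would be to halve the dose, but 55 mM can also do worse than none. Instead I'll keep 110 mM and try 10 minutes at room temperature, within a series of 0, 5, 10 and 30 minutes, warm and cold, each paired with glycerol alone. Once the thawed samples show whether there is a window, I'll vary the dose in both directions.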